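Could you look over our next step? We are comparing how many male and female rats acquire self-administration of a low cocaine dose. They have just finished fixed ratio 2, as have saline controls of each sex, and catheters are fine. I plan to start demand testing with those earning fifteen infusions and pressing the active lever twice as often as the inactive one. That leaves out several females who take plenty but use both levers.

Keep those females in. Cheap infusions may let rats press indiscriminately, so dropping them could exaggerate a sex difference. Replace fifteen with each sex's upper 95% saline confidence limit for the same three sessions: mean + t × SD/√n (n controls, n − 1 degrees of freedom). Escalate every rat above it. Count those newly reaching 2:1 over a predetermined window as late acquirers, including their demand data, without rechecking intake. The evidence is limited and comes from nicotine, so report results both with and without them.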